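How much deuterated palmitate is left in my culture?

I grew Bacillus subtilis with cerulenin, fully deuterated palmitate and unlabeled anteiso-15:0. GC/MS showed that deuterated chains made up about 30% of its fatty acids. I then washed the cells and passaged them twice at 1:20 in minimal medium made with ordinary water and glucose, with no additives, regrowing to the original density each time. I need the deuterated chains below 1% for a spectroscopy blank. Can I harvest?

Best answer: Yes, the ordinary dilution calculation settles this. After n passages at dilution factor D, each regrown to the same density, the inherited fraction is D^(-n). Two 1:20 passages leave one part in 400, so your 30% becomes about 0.075%. That is more than ten times below your limit.

This arithmetic can mislead when you are trying to clear a cell's own fatty acids by blocking synthesis and feeding replacements. It counts only inherited molecules, so any native chains made despite the inhibitor go uncounted. That job can take five to eight passages, with GC/MS at each one and a culture without fatty acids to check the block.

Your cells, however, are growing on ordinary water and glucose, from which they cannot build a fully deuterated chain. Every such chain came from the original feed, which you washed away. Any fatty acid synthesis now adds unlabeled material, which is exactly what the calculation assumes.

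Harvest as planned, and describe the 0.075% as an estimate calculated from dilution.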